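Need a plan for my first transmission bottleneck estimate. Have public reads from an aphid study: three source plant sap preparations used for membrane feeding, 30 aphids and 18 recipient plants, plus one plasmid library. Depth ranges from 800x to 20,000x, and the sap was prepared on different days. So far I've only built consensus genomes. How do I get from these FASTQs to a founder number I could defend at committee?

Use the beta-binomial method of Sobel Leonard and colleagues (2017), which estimates founder number from donor and recipient variant frequencies. Most of the work is showing that your donor variants are real.

1. Map the pairings. Link each aphid and plant to its sap preparation, noting sampling times, viral loads and aphids per plant. Keep the three saps separate. Sap to aphid measures acquisition, while sap to plant covers the whole transmission.

2. Process everything identically. Trim with fastp, map to one reference with BWA-MEM, and clip primers for amplicons or remove duplicates for shotgun libraries. Call with LoFreq or iVar at base quality 30.

3. Set the error floor with the plasmid and mask its recurrent variants. It misses RT errors and RNA damage, so start with a conservative 3% threshold, 500x depth and ten supporting reads.

4. Compare the saps. An excess of rare variants in one, particularly G to T, suggests preparation damage. False donor variants look like transmission losses and push the estimate down.

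5. Extract recipient counts at every accepted donor site, including zeros. Treat poor coverage as missing data, and retain one representative of obviously linked variants.

6. Fit each pair using the exact model, which handles unequal depth without downsampling. Give it your actual calling threshold, search from 1 to 200 founders, and extend if you hit the ceiling. Report individual and pooled estimates with 95% intervals, broken down by sap.

7. Test robustness. Repeat at 1%, 2% and 5%, leave out each sap in turn, and simulate known bottlenecks at your depths to show you can recover them.

Do the saps and plasmid first, because with few informative variants you may only get a bound. For committee, be ready to explain that you have three source preparations, that later drift and selection can lower the estimate, and that whole-aphid reads may represent ingested virus rather than founders.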